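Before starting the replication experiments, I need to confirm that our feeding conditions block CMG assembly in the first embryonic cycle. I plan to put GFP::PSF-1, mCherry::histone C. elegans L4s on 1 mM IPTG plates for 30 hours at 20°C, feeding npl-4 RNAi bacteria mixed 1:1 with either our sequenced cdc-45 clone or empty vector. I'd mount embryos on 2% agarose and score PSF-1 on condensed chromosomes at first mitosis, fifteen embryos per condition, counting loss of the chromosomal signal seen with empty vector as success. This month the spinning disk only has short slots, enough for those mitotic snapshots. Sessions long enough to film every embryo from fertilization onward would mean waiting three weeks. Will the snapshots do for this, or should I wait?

The worry with a snapshot is that CMG assembles in S phase and we look only afterwards, so let's follow PSF-1 through that interval. It joins chromatin as part of GINS when CDC-45 and MCM form the helicase. Normally the helicase is ubiquitylated at termination and extracted by CDC-48 with NPL-4, leaving mitotic chromosomes bare whether or not it ever assembled. With NPL-4 depleted, extraction fails, including by the mitotic backup route, and PSF-1 stays on as the chromosomes condense. Our snapshot therefore carries a record of earlier assembly.

Could we lose that signal for the wrong reason? Mixing bacteria weakens the npl-4 dose, but both conditions receive the same dilution, and the empty-vector embryos show whether it suffices. If feeding fails, we get no control signal and cannot mistakenly declare success. A second double-stranded RNA might compete for the RNAi machinery, but it would have to restore extraction almost completely across the embryos to mimic a clean block. That is much less likely than a sequenced cdc-45 clone depleting its target.

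Could the depleted embryos fail to reach the stage we score? Early worm embryos enter mitosis even when replication is severely impaired. Their chromatin may condense abnormally, but mCherry::histone still shows us where to measure, and a one-cell embryo is recognisable without its history. Partial depletion should leave some helicases trapped on that chromatin, giving residual signal, although a very small number could escape detection.

Would filming do better? During S phase, free PSF-1 fills the pronuclei and makes the bound fraction hard to distinguish. At mitosis the retained protein is concentrated on chromosomes, and the free pool disperses when the envelopes break down. Movies would add timing and an earlier view of loading, but would have a detection limit too, and we don't need timing to validate the feeding.

I'm confident the snapshots will do. We should use this month's slots as planned, and read clear signal with empty vector and its loss with cdc-45 RNAi as a block of detectable CMG assembly.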